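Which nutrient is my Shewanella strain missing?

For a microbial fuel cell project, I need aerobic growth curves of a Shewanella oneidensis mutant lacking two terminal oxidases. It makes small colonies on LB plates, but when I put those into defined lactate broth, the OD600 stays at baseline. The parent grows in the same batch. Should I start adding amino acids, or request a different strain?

Baseline readings arise either when a medium cannot support a strain or when the inoculum never gets going. Your transfer removes LB's nutrients and puts the cells into liquid at the same moment, so you cannot yet tell which happened. Adding amino acids might produce growth without showing that they were ever required.

First make plates from your unchanged lactate broth plus about 1.5% agar. Restreak mutant and parent once, and wait for pickable colonies at your usual temperature. Next, inoculate broth to equal densities from lactate plates and from fresh LB plates, with three independent cultures each, and measure OD600 and colony counts.

If only the lactate-grown mutant takes off, its previous medium is implicated. Use that route for both strains, and sequence the recovered culture against the original mutant to check for suppressors. If neither inoculum grows, investigate a real defect.

This extra passage works for a Bordetella bronchiseptica mutant retaining only the Cta1 oxidase, but that is one qualitative observation. Your paired cultures will show whether it carries over to Shewanella.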